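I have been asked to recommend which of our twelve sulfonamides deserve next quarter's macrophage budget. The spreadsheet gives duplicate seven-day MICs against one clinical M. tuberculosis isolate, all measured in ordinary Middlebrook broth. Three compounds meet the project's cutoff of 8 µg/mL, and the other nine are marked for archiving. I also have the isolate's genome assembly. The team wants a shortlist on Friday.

I cannot discard anything yet, since this broth omits the B12 that host cells apparently provide. If the isolate's MetH is broken, as in CDC1551, B12 will silence the remaining methionine synthase, MetE. Folate should then become trapped, making rejected compounds much more potent.

I will inspect metH for truncations and request MICs in plain broth, with B12 titrated from 1 µM, and with B12 plus 1 mM methionine to check for starvation. Each condition needs a growing untreated control. A MetH-intact strain must run alongside, so that I do not mistake one isolate's weakness for general activity.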